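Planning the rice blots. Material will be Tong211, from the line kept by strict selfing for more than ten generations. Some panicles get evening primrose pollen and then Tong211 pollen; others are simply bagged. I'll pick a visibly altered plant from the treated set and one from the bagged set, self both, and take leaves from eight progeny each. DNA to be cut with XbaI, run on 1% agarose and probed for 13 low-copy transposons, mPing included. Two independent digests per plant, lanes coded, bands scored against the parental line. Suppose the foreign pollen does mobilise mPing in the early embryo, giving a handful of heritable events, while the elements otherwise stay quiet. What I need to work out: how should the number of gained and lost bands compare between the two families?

If these blots misled me even though duplicate digests agreed and the parental lanes were clean, I would look back to the pollination. Treated panicles are opened and handled, so stray pollen from another rice could enter, and choosing a visibly altered plant would favour any resulting hybrid. Its progeny would show reproducible gains and losses without transposition. With controlled Tong211 pollen and prompt bagging, I think that is unlikely, and the other twelve probes give me a useful check. A foreign genome would probably change several of their patterns, although a close japonica relative could need SSR or SNP markers to exclude.

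Could the line itself supply a handful of differences? Ten generations of selfing leave only about a thousandth of the starting heterozygosity, so I expect essentially no segregating bands from that source.

I also wonder whether eight progeny could miss real events. An embryonic insertion or excision starts out heterozygous. If the flowering tissue carries it, a new band should appear in about three quarters of the progeny, whereas a parental band disappears only in the quarter homozygous for the empty site. Eight plants give me about a 90% chance of seeing a given loss and near certainty for a resolvable gain. Mosaicism and overlapping fragments could trim the count, but are unlikely to hide every event.

So I expect more changes in the treated family: a few distinct gained or lost mPing bands, against none or almost none in the bagged family, with the other twelve probes parental in both. Each gain should show in roughly six of eight plants and each loss in roughly two, or fewer if the parent was mosaic. Gains will therefore probably outnumber losses across the lanes, and the two need not pair up.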